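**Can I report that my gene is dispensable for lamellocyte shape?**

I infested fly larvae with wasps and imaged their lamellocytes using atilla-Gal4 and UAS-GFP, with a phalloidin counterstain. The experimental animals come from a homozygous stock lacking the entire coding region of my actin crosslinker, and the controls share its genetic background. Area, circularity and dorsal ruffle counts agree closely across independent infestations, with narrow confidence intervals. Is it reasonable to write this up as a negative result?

Your homozygous deletion stock is the deciding detail, because neither the larvae nor their mothers can make the protein. Normal-looking cells are suspect when atilla-Gal4 drives RNAi, since its late, relatively weak expression may leave protein behind. In that case you would switch to Tep4-Gal4, which starts in progenitors and is stronger in lamellocytes. Here the driver merely supplies a label, so changing it would gain you nothing. Report the differences with their confidence intervals, and conclude that the gene is not required for these shape features under your conditions.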